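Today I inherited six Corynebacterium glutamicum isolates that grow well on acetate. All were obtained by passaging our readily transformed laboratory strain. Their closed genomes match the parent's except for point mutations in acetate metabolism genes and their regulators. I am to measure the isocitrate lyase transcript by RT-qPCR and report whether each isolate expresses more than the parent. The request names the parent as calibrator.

An easily transformed calibrator makes me pause, because it may lack a restriction-modification system that the test isolates carry. That is the trouble with BM110 in group B Streptococcus. Around nine tenths of its CC17 relatives have SagCOH1II, which destroys incoming DNA and raises nanR transcription through methylation. BM110 has no such activity, so ordinary relatives look elevated beside it.

That bias requires a difference in active systems. My isolates descend from the calibrator, and their closed genomes differ only in acetate genes and regulators. No system has been gained, lost or broken. The parent is the right baseline, and I have no reason to add protection digests or methylation sequencing. I will proceed normally.

1. I will grow at least three independent cultures of each strain in the same medium and harvest them at the same growth phase, since this transcript responds to the carbon source.
2. I will extract RNA, treat it with DNase, check its integrity and reverse transcribe equal amounts.
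3. I will run a cDNA dilution series to measure primer efficiencies and pick a dilution within the linear range. I will also confirm that my reference genes are stable across these strains.
4. I will put the parent on every plate, together with controls lacking template and controls lacking reverse transcriptase.
5. I will subtract the mean reference gene Cq from the target Cq to get ΔCq, then subtract the parent's mean ΔCq to get ΔΔCq. With efficiencies near 100%, relative expression is 2^(−ΔΔCq).
6. I will average technical wells and calculate confidence intervals from the independent cultures on the ΔCq scale, because the question concerns each isolate separately.

If an isolate comes out clearly higher, I will report it as an increase over its parent under these conditions. Working out which mutation is responsible would be a separate job.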